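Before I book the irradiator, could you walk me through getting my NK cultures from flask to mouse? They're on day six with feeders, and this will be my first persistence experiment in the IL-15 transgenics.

Plan to inject around day 14, and book the irradiator for about four days before. I'm assuming irradiated K562-type feeders and NSG or NOG background mice.

1. On day seven, count and restimulate 1:1 with irradiated feeders. Keep cells around 0.5 to 1 million/mL, replenishing medium and IL-2 (typically 100 IU/mL) every two days.
2. By day 10, test for mycoplasma and check CD56, CD3 and CD16. Aim for over 90% NK cells, with no surviving feeders by harvest. Deplete T cells if they exceed about 1%, since they can cause graft-versus-host disease.
3. Give the mice 0.9 Gy for NOG or 1.5 Gy for NSG, as scid strains are radiosensitive. IL-15 transgenics also support NK cells without irradiation, so include an unirradiated group if you can.
4. On day 12, wash and reseed at about 1 million/mL in complete medium without cytokines. Highly activated cells from some donors cause severe weight loss within 48 hours, especially after irradiation, and resting can prevent it. CD69 should fall while CD16 holds. Reliability across donors is uncertain, so pilot a few mice, and try a four-day rest or another donor if they lose weight.
5. Harvest, wash twice at 300 g, and strain through 40 µm mesh. Look for at least 85% viability, then resuspend at 50 million/mL in fresh, endotoxin-free PBS, preparing 25% extra.
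6. Within an hour, inject 200 µL (10 million cells) slowly into the tail vein of warmed mice. Remix before loading each syringe, because clumps can embolize. No cytokine injections are needed.
7. Bleed on days 2, 7, 14 and 21, staining for human and mouse CD45, CD56 and CD3 with counting beads. Weigh beforehand and daily, applying your humane endpoints.

Collect spleen, liver and marrow at the end, since blood alone can understate persistence.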